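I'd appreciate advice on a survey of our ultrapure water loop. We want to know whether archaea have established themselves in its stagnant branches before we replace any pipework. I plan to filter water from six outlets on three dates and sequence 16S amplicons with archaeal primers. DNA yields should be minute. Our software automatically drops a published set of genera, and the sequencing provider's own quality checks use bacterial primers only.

Archaeal reads can appear where no sample was added: extraction blanks in low-biomass subsurface sequencing contain them, including methanogens. That may or may not affect a water loop, but you should check before buying pipe. Your software keeps any unlisted archaeon irrespective of its source, and bacterial quality checks cannot vouch for archaea.

Prepare a few extraction blanks and no-template reactions alongside your filters. Use identical reagent lots and, crucially, your archaeal primers. Tell the provider to sequence them even if they seem not to have amplified, and do not accept another customer's blanks as a substitute. On each date, also handle an unused filter at the outlets, which could help expose anything picked up during collection.

Request the unfiltered data and compare counts for each exact variant between water and controls. Leave a variant's origin unresolved when blanks show it at similar levels or matching controls are unavailable, even in a stagnant branch. Treat recurring variants absent from both laboratory and field controls as probable residents, and inspect the branches carrying those first.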